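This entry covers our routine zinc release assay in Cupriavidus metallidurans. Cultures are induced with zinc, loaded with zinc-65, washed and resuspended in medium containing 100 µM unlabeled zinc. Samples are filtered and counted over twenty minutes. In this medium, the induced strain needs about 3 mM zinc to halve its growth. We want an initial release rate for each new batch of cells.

1. Compare the chase with the strain's tolerance. Near the concentration that halves growth, unlabeled metal can overload cells and slow label loss. Here it is about a thirtieth of that concentration, so keep the usual 100 µM.
2. Fit the counts to C(t) = C0 × exp(−kt), because k × C0 gives the initial rate. Check that C0 matches the measured load, since an overestimate inflates that rate.
3. Report the result as net tracer efflux, because some released label may return. No change to the assay is needed.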